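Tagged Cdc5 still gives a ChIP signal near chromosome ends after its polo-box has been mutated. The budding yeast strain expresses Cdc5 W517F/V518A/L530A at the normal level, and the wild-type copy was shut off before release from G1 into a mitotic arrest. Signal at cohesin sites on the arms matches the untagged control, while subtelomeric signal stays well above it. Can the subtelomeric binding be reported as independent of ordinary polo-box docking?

Yes, that is the reasonable reading. Leftover signal misleads when only the phosphate-contacting residues have been changed, because H641A/K643M keeps half or more of its signal even at cohesin sites that depend on docking. Your strain carries W517F/V518A/L530A, which disrupts the peptide-binding cleft itself, and the empty arm sites show that docking has been disabled. You do not need a stronger allele. Subtract the untagged background, express the mutant signal relative to wild type, and report that subtelomeric association appears to use another route, which this experiment does not identify.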